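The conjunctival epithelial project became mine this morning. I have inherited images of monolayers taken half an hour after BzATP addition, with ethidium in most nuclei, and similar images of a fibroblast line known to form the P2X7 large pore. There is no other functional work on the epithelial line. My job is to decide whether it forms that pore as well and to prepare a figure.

These pictures show that a small cation got in eventually. They could look the same if the epithelial cells admitted it late and excluded anything larger, so I need TO-PRO-3 as well as ethidium, and I need onset times.

I will film each dye separately in both lines, every few seconds for half an hour, at 37°C and steady pH. Each gets vehicle, agonist, and agonist with a selective blocker. A cell counts once it passes the vehicle mean by three standard deviations, and I will log that time. Shedding cells stay out because they can stain regardless. I will also confirm a blocker-sensitive calcium response that depends on external calcium, watch for blebs, and check caspase-3 and viability around 20 hours.

Blockable entry of both dyes would support the pore. Fibroblasts without TO-PRO-3 uptake would mean troubleshooting. If only the epithelium excludes it, I will report ethidium permeability without a detectable large pore, then try stronger stimulation and stratified cultures. I would also look for truncated receptors by splice-junction PCR, although their link to this behavior is only correlational.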